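Dear student,

To find out whether a root nodule houses symbiotic bacteria, a botanist halves it and looks for pink. But chickpeas given the hormone cytokinin can grow uninfected swellings that also turn pink, through a pigment nobody has identified. Scoring those plants by colour exaggerates infection.

Immunologists likewise collect granulocytes, one class of white cell, with beads against the protein CD66b. In sepsis some monocytic cells carry it too, and their activities can be credited to granulocytes. Each sign earned its reputation in circumstances where its other owner never appeared.

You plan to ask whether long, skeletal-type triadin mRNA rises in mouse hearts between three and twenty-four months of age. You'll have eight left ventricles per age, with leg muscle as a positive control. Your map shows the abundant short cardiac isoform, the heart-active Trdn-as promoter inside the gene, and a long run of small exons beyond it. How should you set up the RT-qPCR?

Those far exons look like the long isoform's private property, but they are your pink centre, and I would ask who else has them. In heart, the antisense promoter also works in the sense direction, making a non-coding RNA that joins an unannotated first exon to those very exons. Like the empty swelling, it would be scored as the real thing. You would overestimate the long mRNA and could miss a real rise, while your muscle control looked perfect.

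Unlike a nodule, your PCR product can't be unmasked by closer inspection, because both RNAs give the same one. Set your forward primer upstream of the internal promoter instead. Start in the last shared sequence, around exon 8, leave out the cardiac-specific end, and place the reverse primer in skeletal-specific exons 9–10. Make sure the product depends on splicing, since the antisense RNA itself runs back as far as exon 8.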